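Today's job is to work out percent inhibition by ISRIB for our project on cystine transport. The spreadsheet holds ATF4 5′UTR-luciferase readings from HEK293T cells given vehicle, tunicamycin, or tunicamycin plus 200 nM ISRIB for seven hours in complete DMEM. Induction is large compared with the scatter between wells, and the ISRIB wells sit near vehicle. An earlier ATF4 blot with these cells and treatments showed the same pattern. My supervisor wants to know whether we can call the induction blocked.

Is there any reason to distrust the luciferase here? It can exaggerate ISRIB's effect when cells are deprived of cysteine and methionine. In that setting the reporter rises only modestly and can return to baseline while some of the induced ATF4 protein remains, so a validation done with tunicamycin would not be enough.

These cells, however, were in complete DMEM throughout. The project concerns cystine, but nobody withdrew it. The stress was tunicamycin, under which reporter and protein agree, and our own blot covers this same stress, cell line and dose. The induction also leaves plenty of room to see a partial response.

I will therefore do the ordinary calculation. I subtract the mean of the tunicamycin-plus-ISRIB wells from the tunicamycin mean, divide by the difference between the tunicamycin and vehicle means, and multiply by 100. I will report that percentage with its replicate variation and cite the existing blot. No further calibration is needed, and I can tell my supervisor that ISRIB essentially blocks ATF4 induction by tunicamycin.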